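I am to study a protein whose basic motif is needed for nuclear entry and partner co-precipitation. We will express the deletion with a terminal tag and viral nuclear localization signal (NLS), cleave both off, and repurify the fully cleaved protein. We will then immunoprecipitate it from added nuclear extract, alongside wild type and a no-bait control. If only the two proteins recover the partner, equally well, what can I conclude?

Sticky beads are the obvious worry, but a clean no-bait control would dispose of that.

More interesting is that I am exchanging one element for a similar one, which can conceal a job that both perform. An added NLS can restore association even when the native motif matters beyond import, possibly by offering another basic contact.

To do that, though, it must be present when the partner binds. Mine will have been cut off and purified away before the extract arrives, so it can contribute nothing.

I can take the result at face value and report that the motif is unnecessary for association under these assay conditions. The plan needs no additional constructs.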